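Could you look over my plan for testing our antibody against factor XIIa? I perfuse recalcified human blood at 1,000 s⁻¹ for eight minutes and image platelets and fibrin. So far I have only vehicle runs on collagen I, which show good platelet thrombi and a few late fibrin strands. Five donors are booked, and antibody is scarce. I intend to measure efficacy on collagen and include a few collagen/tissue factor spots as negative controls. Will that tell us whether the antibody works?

Make collagen/tissue factor (TF) your primary test surface. Your collagen spots offer almost no fibrin to remove. Fibrin on immobilised TF can remain partly FXIIa-dependent, so the antibody may remove more there, and that alone would not imply an off-target effect.

1. Coat paired collagen spots at 50 µg/mL. After an hour, rinse, overlay the downstream spot with about 500 pM TF, and block.
2. Pilot vehicle against corn trypsin inhibitor (CTI, 40 µg/mL at collection). This check matters because evidence is thin and results differ between laboratories. Adjust TF until vehicle fibrin accumulates mainly between minutes four and eight. If CTI does nothing, retitrate before spending antibody.
3. For each donor, run vehicle, antibody, CTI, inactivated factor VIIa (1 µM), and both reference blockers together.
4. Image every two minutes, thresholding above platelet-bound fibrinogen.
5. Calculate Δ = vehicle coverage − inhibited coverage, then Δ(with TF) − Δ(without TF). Report baselines, and avoid percentages near background.

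Confirm that TF accelerates fibrin formation, inactivated VIIa suppresses it, and the combined blockers outperform either alone.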